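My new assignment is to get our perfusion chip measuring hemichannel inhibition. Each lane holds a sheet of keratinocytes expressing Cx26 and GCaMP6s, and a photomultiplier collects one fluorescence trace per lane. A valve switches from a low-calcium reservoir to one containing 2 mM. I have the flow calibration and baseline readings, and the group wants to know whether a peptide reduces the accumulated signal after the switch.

Most people would first fill the starting reservoir with nearly calcium-free buffer to maximize opening. That could cost me most of my signal. These cells give a short spike and then a minutes-long wave, possibly from internal stores, which dominates the integral and can vanish after equilibration at 20 µM.

I will instead perfuse 60 µM for 15 minutes and confirm both phases after switching. Since that boundary is only weakly documented, I will test several concentrations in fresh lanes, choosing one that keeps the wave and best distinguishes blocker from vehicle.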